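Dear student,

A well turns brown in a Legiolert water test, and the technician counts it as *Legionella pneumophila*. Other bacteria can produce that colour too. If one settles in a tap, it mimics a stubborn hot spot, and it takes a species-specific DNA test of the wells to expose the mistake.

Immunologists have similar trouble with F4/80, their usual label for macrophages. In the brown fat of chilled mice it also marks dendritic cells, which probably do most of the dividing that gets credited to macrophages. In both cases the signal is real, but it has more owners than its name suggests.

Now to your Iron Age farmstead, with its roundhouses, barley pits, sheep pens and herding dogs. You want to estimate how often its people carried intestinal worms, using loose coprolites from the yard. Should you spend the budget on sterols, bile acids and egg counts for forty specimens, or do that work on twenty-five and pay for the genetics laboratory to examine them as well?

With forty, one test would decide what counts as human. The lipid profile is your brown well, the dogs are your possible dendritic cells, and the worms, like the cell division, could be booked to the wrong owner. You would then overstate the farmers' animal-borne infections, and more specimens would not help.

Your evidence is thinner than the water tester's. Coprolites with clear human lipids can be rich in dog DNA, perhaps through shared food or dogs eating faeces, but nobody knows how often. Eaten dog meat could also leave DNA, so disagreement means doubt about the producer.

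Take the twenty-five. Lipids alone cannot settle the host, so test even those that look perfectly human. Have about 0.25 g of each interior shotgun sequenced to 2–4 million reads. Compare dog and human counts with blanks and sediment, and look for the short fragments and terminal C-to-T damage of ancient DNA. Count a specimen as human when both methods agree. If dog DNA dominates, report the conflict and exclude it from your human tally.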